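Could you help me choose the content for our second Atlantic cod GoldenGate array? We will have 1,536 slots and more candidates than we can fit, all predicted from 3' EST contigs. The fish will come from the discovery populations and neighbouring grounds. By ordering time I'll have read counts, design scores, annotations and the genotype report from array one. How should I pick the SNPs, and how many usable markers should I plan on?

A contig whose assay failed is a better prospect than one whose assay worked but showed only one allele. Another SNP from a failed contig becomes a polymorphic marker about half the time, much as on an untried contig, although the assay fails slightly more often. On a monomorphic contig the chance is about a third. Rejecting both kinds loses good candidates, and retrying both equally wastes slots.

Here is how I would build the order.

1. Keep candidates with at least four reads and a minor allele frequency above 25%, and apply your usual design score requirement.
2. Use the first report to label each contig still lacking a marker as untried, failed or monomorphic. Keeping the last two apart is the key step.
3. Make two exceptions. A SNP confirmed as polymorphic in your target population can go in on design score, even with a monomorphic neighbour. If such a SNP is monomorphic in a distant population, don't hold that against its contig.
4. Fill the array from untried and failed contigs at equal priority, always choosing a different SNP on a failed contig.
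5. Add monomorphic contigs where you need the gene or have room left.
6. Estimate markers as half the untried and failed slots plus a third of the monomorphic slots. Count any candidates hand-picked by annotation separately, at about a quarter. If all 1,536 slots come from the preferred groups, expect roughly 770 markers.

These rates are known from one cod array scored in and near the discovery populations, which fits your plan. They aren't established for third attempts on a contig. The gap might reflect misleading reads shared among a contig's predicted SNPs, or simply shallow contigs, but the average ranking is the same in either case. Start your order with the untried and failed contigs.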